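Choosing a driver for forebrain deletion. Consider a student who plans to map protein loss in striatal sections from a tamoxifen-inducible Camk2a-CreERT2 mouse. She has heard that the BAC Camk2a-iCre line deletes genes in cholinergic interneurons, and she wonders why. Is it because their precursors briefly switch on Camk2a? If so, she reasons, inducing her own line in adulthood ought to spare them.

The BAC Camk2a-iCre line recombines in around 80% of cholinergic interneurons in the rostral dorsal striatum by four to five weeks of age. Cre therefore acts in these cells or their precursors. Nobody knows whether that activity reflects native Camk2a expression or ectopic expression of the transgene, or whether it is fleeting or sustained. Recombination is permanent, so all these histories leave the same mark. The student's explanation is possible, but it gives no assurance that adult induction spares the cells.

Camk2a drivers can differ, and hers needs its own measurement. She should cross it to a Cre reporter, give the intended tamoxifen course, and stain for choline acetyltransferase (ChAT). The recombined fraction is the number of reporter-positive ChAT cells divided by all ChAT cells. Simply surveying the reporter will miss so rare a population among the labeled spiny neurons.

Since loci differ in efficiency, she should also co-stain knockouts and Cre-negative littermates for ChAT and her protein. If the interneurons keep the protein, she can exclude deletion there. If they lose it, she should test their role with a more selective manipulation.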